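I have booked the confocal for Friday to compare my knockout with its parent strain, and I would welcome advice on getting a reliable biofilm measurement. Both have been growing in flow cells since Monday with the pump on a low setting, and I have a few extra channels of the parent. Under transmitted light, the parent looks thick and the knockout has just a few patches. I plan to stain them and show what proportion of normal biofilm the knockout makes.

Find out first whether those patches are attached and alive. A slow pump lets loose cells linger, and including them can disguise a near-total defect as a partial one. No flush setting suits every system, so turn up the flow stepwise in your extra channels until drifting cells clear and biomass steadies without structures peeling off. On Friday, flush all experimental channels that same way with growth-temperature medium, viewing the same fields before and after. Restore the original flow, stain with SYTO 9 and propidium iodide, and count only viable patches that remain as biofilm.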